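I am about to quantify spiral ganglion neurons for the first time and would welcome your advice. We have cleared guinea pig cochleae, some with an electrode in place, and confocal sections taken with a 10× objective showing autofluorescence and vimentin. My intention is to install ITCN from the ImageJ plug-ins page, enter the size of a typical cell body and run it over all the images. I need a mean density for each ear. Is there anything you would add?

Get ITCN from the Center for Bio-Image Informatics at UC Santa Barbara, and run it with a detection threshold of 0.1. The copy you were going to install reportedly offers no such control and operates at 0.0. Expect it to exceed a human count by nearly two thirds even with the right cell size, probably because faint peaks pass as neurons.

Begin with a diameter of 17 µm and a minimum distance of 8.5 pixels, adjusting for your image scale. Trace Rosenthal's canal on about five mid-modiolar sections per region, skipping those in the electrode's shadow. Density is 10,000 × count / area in µm². Unimplanted ears should come out near 20, and a mean above 30 is a reason to recheck the threshold.

If you are stuck with results obtained at 0.0, multiply them by 0.63 for a whole-cochlea estimate. That figure has had little validation, so arrange blind manual counts of matching areas in all turns and favour your own manual-to-automated ratio. When you publish, give the download source, threshold and any correction.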